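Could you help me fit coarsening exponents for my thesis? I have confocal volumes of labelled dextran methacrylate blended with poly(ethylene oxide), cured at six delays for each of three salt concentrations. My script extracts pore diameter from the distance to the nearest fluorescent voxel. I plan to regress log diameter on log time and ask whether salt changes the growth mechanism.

First search your late volumes for dextran droplets trapped within pores. Your script reads them as walls, shrinking diameters by up to about half for one small droplet, even with flawless segmentation. If this happens at just one salt concentration, its flattened slope will imitate a different mechanism.

Copy every mask, relabel matrix islands wholly surrounded in 3D as pore, and fit both sets of diameters. The relabelling is not well validated, so compare it with hand-drawn widths spanning whole pores. Interpret only those exponent differences that survive correction.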